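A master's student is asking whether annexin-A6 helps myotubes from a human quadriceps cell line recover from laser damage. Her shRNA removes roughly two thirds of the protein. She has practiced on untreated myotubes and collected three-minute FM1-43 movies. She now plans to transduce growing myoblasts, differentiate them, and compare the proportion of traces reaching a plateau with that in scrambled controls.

Question 1. Where could her plan go wrong?

Myoblasts short of annexin may never form myotubes. She should check fusion and, if it fails, transduce about eight hours after differentiation starts. She should assess knockdown by immunofluorescence in myotubes, because lysates also contain unfused cells.

The larger problem for interpretation is that partial depletion can give slow climbs or very high plateaus in around half the cells. Many of these may die after the movie ends, so tallying clear dye failures can underestimate the defect.

Question 2. What procedure should she follow?

She should grow the cells on gridded glass, photograph each field, note its code, and number the targets plus some neighbors to be left unwounded. She then wounds the targets one after another in 2 mM calcium, over about one square micrometer, at a dose most controls survive.

She images every one to two seconds for a few minutes, expecting controls to level off near 80 seconds. With boundaries set from her own controls with and without calcium, she labels low plateaus repaired, large continuing rises unrepaired, and everything else undetermined.

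One hour after wounding, she photographs the fields again and marks every numbered cell attached or missing, excluding none. Her main endpoint is the number of missing wounded cells divided by the total wounded. She compares knockdown with scrambled controls, using about 100 cells each across five independent experiments, and also reports the three dye categories.

Question 3. When can she trust the answer?

Results from different groups disagree, and detachment only stands in for death. She must verify that unwounded neighbors persist in both conditions, stain remaining cells for viability, and see whether unrepaired traces predict loss. A second shRNA or a rescue establishes specificity. The endpoint fails if knockdown weakens adhesion or dead cells stay attached, and it overlooks slow but successful repair. If her traces separate cleanly, kinetics alone may be enough.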